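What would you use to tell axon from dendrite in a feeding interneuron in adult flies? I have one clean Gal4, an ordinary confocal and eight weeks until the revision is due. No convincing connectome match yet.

I would cross the Gal4 to UAS-DenMark with UAS-syt-eGFP. DenMark is an mCherry-tagged somatodendritic marker, and syt-eGFP labels synaptic vesicles. Bloomington has stocks carrying both, so one cross gives you evidence that reviewers will recognize.

1. Order or borrow the stocks this week. Get UAS-Brp-short with a fluorescent tag too, as an independent active zone marker, and set up a parallel mCD8-GFP cross for the full morphology. Also cross each marker stock to flies without Gal4. The combined stock may give stray green staining in the subesophageal zone (SEZ), which can mimic output sites however clean your driver is.
2. Cross at 25°C and dissect adults at three to seven days old. Allowing for shipping, you should have images by week five, with just enough time for a repeat if you keep the crosses going.
3. Fix in 4% paraformaldehyde for 20 to 25 minutes. Stain with chicken anti-GFP at 1:1000, rabbit anti-DsRed at 1:500 and nc82 at 1:30 for landmarks, allowing two days each for primaries and secondaries at 4°C.
4. Image about ten brains with a 40x or 63x oil objective, using sequential channels and steps of about 0.5 microns, without saturation. Stain and image the driverless controls identically. Compare the background-subtracted ratio of syt-eGFP to DenMark between arbors within each brain.

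Expect fine, tapering, DenMark-rich dendrites and axonal branches with syt-rich boutons. Many interneurons in the SEZ have mixed arbors, so overlap may be real, but count puncta there as output only if they follow your cell's branches in single slices and clearly exceed the controls. Blank controls clear your stock. I would describe the compartments as predominantly input or output.

The main trap is overexpression, which pushes either marker into the wrong compartment. DenMark can also alter the arbor, so compare it with your mCD8-GFP brains. Start a duplicate cross at about 21°C for lower expression, since you won't have much time to do that later.

If syt-eGFP is diffuse or hard to separate from background, rely on the Brp-short puncta. If the cell is peptidergic, add UAS-ANF-GFP to locate dense core vesicles. If the left and right arbors overlap, MultiColor FlpOut will give you single-cell shapes. Registering those to the JRC2018 template for an NBLAST search against FlyWire may also find your match, as the hemibrain omits most of the SEZ.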